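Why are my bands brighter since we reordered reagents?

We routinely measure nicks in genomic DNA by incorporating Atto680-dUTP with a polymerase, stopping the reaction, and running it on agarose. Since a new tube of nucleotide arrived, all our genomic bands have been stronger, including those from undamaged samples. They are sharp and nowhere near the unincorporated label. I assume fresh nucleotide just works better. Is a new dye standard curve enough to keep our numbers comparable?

No, because the extra light may not come from incorporated dye. Certain lots of Atto680-dUTP contain fluorescent impurities that comigrate with genomic DNA, and CF680R-dUTP seems to have them consistently. You then measure true signal S plus background B. A curve simply converts that sum into different units, while your ratio, (S treated + B)/(S control + B), stays too close to one.

The fix is to run each stopped reaction through a P30 gel-filtration spin column before it goes on the gel. Small molecules stay in the resin and DNA passes through.

The evidence is narrow, covering just those two dyes on agarose, so test your tube. Make one reaction without DNA and another without polymerase, keeping the usual dye amount, and load each with and without cleanup. A genomic-height band without DNA points to impurities. The polymerase-free reaction also catches material that sticks to DNA. Both should practically vanish after purification; repeat it if they don't.

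Then remeasure your recent samples, subtract the cleaned no-polymerase signal, and normalize to the DNA actually recovered.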